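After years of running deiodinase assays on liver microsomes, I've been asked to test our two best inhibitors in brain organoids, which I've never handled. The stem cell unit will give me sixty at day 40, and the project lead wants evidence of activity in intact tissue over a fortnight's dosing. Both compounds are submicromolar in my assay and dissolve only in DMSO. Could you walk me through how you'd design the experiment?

I'd measure substrate conversion in the medium, but first check the isoform. Liver microsomes mainly report DIO1, whereas brain organoids mostly have DIO3, with often little DIO2 at day 40.

1. Use twelve organoids for a pilot. Test both compounds in homogenates, and establish the time course of depletion of 1 to 20 nM T3 in intact organoids. For DIO2, follow T4 to T3. If neither enzyme is inhibited, hepatocytes are the better model.

2. Allocate the remaining 48 to eight groups of six: vehicle, iopanoic acid at about 30 to 50 µM, and each compound at 0.1, 1 and 10 µM. Match DMSO at 0.1% and check for precipitation.

3. Keep one organoid per well in 1 mL in low-attachment 24-well plates, using the unit's shaking conditions and wide-bore tips. Replace medium and compound every two days. Standard B27 contains T3, so use a T3-free supplement and add your own substrate, without DTT.

4. Collect medium on days 2, 8 and 14 for LC-MS/MS of T3, 3,3'-T2 and 3'-T1, including cell-free controls. Pool wells if the signal is weak.

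5. Track size and LDH release, since toxicity mimics inhibition. Finally, harvest for protein normalisation and HR and KLF9 qPCR. Increases are only supportive, since chronic dosing with an uptake blocker can also raise both.

A dose-dependent fall in T3 depletion by healthy tissue is your evidence. T2 alone can mislead, because inhibition also slows its conversion to T1. A rise in T2 / (T2 + T1), together with the homogenate result, helps distinguish deiodinase inhibition from blocked uptake. Expect weaker potency than in microsomes because of albumin binding and limited penetration.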